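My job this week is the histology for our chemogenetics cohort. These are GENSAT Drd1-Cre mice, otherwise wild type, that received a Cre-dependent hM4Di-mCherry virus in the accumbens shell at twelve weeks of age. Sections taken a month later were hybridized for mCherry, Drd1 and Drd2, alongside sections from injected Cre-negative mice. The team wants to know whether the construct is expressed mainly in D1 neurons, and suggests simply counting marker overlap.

Would this driver's past activity matter here? With an inherited floxed allele, any earlier Cre expression leaves a permanent deletion, which may explain why shell D2 neurons can lose a targeted transcript too. But our only lox sites arrived in a virus at twelve weeks, so developmental Cre had nothing to recombine. No endogenous gene was deleted, so I need no germline null either. Ordinary overlap counting answers the question. I'll check the Cre-negative sections for leak, score blind, and report the proportions of mCherry cells expressing Drd1, Drd2 or both.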